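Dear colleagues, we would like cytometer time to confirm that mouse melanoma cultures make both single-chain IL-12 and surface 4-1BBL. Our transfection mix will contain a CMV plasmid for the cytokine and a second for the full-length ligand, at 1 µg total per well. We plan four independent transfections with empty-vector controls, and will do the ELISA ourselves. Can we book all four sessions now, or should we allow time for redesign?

Coexpressing a secreted protein with a type II membrane protein makes us ask how they are encoded. When a 2A peptide joins them with the secreted one leading, display can collapse while secretion looks fine. That happens with your two proteins, possibly because the first signal peptide leaves the ribosome unable to insert the ligand properly, and it is why a joined construct should start with 4-1BBL.

The problem requires a shared reading frame, however, and your genes are on separate plasmids. Each protein is translated from its own message, and this arrangement gives both display and secretion in melanoma cells.

Go ahead and book all four sessions, each about 48 hours after its transfection. Save the medium for your ELISA, bring the cells intact and stained, and we will set the gates on your empty-vector controls.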